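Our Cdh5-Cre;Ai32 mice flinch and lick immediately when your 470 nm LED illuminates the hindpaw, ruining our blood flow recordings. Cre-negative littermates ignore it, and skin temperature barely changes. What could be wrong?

My best bet is that ChR2 is expressed in sensory fibers of the paw, so the light is triggering pain directly. Your controls argue against heat or a visual startle, and a vascular effect should take seconds.

The likely routes, in order, are these:

- Constitutive Cdh5-Cre can recombine in nearly all lumbar dorsal root ganglion neurons, probably through brief embryonic activity, which would switch Ai32 on permanently. This applies to JAX 033055, and other lines may differ, so check yours. The fix is Cdh5-CreERT2 with adult tamoxifen, or Tie2-Cre (JAX 008863), which spares these neurons but also targets blood cells. Validate either as below.
- Ai32 may have recombined in the germline or early embryo, putting ChR2 nearly everywhere. Look for widespread EYFP in an ear punch and, if you find it, rebreed from Cre-only males and Ai32-only females.
- Constitutive Cdh5-Cre also labels blood-derived cells, which might excite nerves indirectly, although that fits the speed poorly. Adult induction largely avoids this too.

To tell these apart, section lumbar dorsal root ganglia and paw skin from two or three responders and a Cre-negative littermate, and compare EYFP with PGP9.5, CD31 and CD45. Look for labeled neuronal membranes and fibers entering the epidermis, which has no vessels to confuse you. Meanwhile, film at 240 frames per second: withdrawal within tens of milliseconds supports direct nerve activation.

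Recording under 1 to 1.5% isoflurane with the mouse at 37°C should reduce movement. However, stimulated nociceptors can still release CGRP and dilate vessels, so don't call the flow response endothelial until you have checked expression.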